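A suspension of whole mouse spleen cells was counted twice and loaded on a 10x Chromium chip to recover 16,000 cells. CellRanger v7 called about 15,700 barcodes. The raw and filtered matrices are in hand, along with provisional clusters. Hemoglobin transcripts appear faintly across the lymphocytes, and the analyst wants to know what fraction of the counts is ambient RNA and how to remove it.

Every droplet captures some RNA from the surrounding fluid. Droplets without cells capture only that RNA, so they reveal its composition. Let b be the share of this ambient pool belonging to a set of markers, such as the hemoglobin genes.

Now take a cluster that does not express those markers. If it holds N UMIs, of which a fraction r is ambient, its expected marker count is m = r × N × b. Rearranging gives the relation underlying SoupX:

r = m / (N × b)

This describes contamination in cells only if the cluster consists of cells. For empty droplets, m is about N × b, and r approaches one. That is probably why estimates can rise severalfold when CellRanger calls thousands of surplus barcodes with few UMIs. Such libraries call for a cap with `--force-cells`, followed by removal of the low peak.

Here, however, 15,700 barcodes were called against an intended 16,000. There is no surplus, so the automatic calls stand and the usual procedure applies.

1. Do routine quality control, including a look at the histogram of log UMIs per called barcode.
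2. Pass the complete raw matrix and the cell counts to `SoupChannel`. The empty droplets supply b, and the cells supply m and N.
3. Add the cluster labels with `setClusters`, because pooling similar cells steadies sparse marker counts.
4. Run `autoEstCont`, which combines estimates of r across many markers and clusters.
5. Inspect the result. Whole cells commonly give 0–10%, and a far higher value deserves investigation before use.
6. Run `adjustCounts` to subtract the ambient contribution.

Finally, confirm that hemoglobin has faded from the lymphocytes while their own markers remain, and carry the corrected matrix forward.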